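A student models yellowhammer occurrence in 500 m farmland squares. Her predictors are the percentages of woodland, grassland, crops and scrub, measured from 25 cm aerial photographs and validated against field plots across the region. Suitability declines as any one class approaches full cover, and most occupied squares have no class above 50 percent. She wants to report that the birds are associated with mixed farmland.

A land cover value reflects how it was made: a score merged from several classified maps carries their agreement as well as actual cover, whereas a validated fraction measures area.

**Question 1. When would declines across all classes be a warning?**

They would be a warning with merged scores. Conflicting maps spread a pixel's score among classes, so a bird living in badly classified places can seem to shun everything. One would then map each pixel's largest class value and see whether suitable sites fall where it is small.

**Question 2. Does that concern arise here?**

No, because her percentages were measured from fine photographs and validated on the ground. No disagreement among source maps enters them. A square with no class above 50 percent really holds a mixture.

**Question 3. How should she proceed?**

She should read the curves as responses to cover, check predictions on spatially withheld squares, and report the association with mixed farmland, with its uncertainty. As with any observational model, she should stop short of claiming causation.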